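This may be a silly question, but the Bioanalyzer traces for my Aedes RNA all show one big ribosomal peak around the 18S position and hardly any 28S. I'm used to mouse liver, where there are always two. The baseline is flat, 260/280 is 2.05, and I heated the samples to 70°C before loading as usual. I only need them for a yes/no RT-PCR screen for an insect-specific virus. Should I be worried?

No, that's what good mosquito RNA looks like. In most insects, including Aedes, the 28S rRNA has a natural "hidden break", leaving two halves held together by base pairing. Heating to 70°C separates them, and both run at about the same position as 18S. Your flat baseline is the reassuring part, since degradation would give a smear and a buildup of short fragments.

Ignore the RIN if it's low or missing, because the algorithm expects a separate 28S peak. If you'd like to see that peak, run an aliquot without heating, but there's no need to do that or to re-extract before your screen.

Go ahead with the RT-PCR, including a positive control, a water blank and a mosquito housekeeping gene such as RpS17 or actin, so that you can trust the negatives. Around 100 to 500 ng of RNA per reverse transcription is plenty, and random hexamers are a good choice because many insect viruses lack a poly(A) tail.

One thing that's useful to know when coming from mouse work is that Aedes genomes carry integrated fragments related to insect-specific viruses, especially flaviviruses. Treat the RNA with DNase and run a no-RT control on positives to exclude a DNA template. Some of those fragments are transcribed, so confirm your first positives by Sanger sequencing, ideally from two regions of the virus.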